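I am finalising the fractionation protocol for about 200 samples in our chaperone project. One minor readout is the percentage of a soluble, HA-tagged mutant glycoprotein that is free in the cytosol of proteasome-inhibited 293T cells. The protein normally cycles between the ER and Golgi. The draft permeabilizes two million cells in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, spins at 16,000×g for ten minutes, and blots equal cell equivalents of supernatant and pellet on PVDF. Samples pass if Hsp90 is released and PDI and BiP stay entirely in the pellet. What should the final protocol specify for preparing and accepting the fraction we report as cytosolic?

The numerator here is probably a small share of a protein that mostly lives inside membranes, so modest contamination could account for much of the signal. The digitonin conditions are a reasonable way to open the plasma membrane while sparing the cholesterol-poor ER. Hsp90 release checks for underpermeabilization, and PDI and BiP check for ER rupture. I have no quarrel with those controls as far as they go.

They do not follow this protein along its whole route, however. Cycling between ER and Golgi puts some of it in small transport vesicles, which can escape permeabilized cells and will not reliably sediment at 16,000×g. PDI and BiP are concentrated in the bulk ER and comparatively scarce in those carriers. A sample could therefore pass while its supernatant contains membrane-enclosed HA protein. Ultracentrifugation removes that ambiguity. It would not remove protein already spilled from Golgi membranes, which contain more cholesterol than the ER and are more vulnerable to digitonin. That requires a soluble luminal marker, since a Golgi membrane protein would pellet even from a leaking compartment.

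Proteasome inhibition may also produce cytosolic aggregates, but losing those to a harder spin is appropriate when the quantity sought is free protein. Deglycosylation after retrotranslocation may shift the band, which does not matter when total HA signal is counted. PVDF and equal cell equivalents are suitable, provided the pellet fraction includes everything sedimented.

Keep the permeabilization, but clear the 16,000×g supernatant at 100,000×g for one hour at 4°C, pooling both pellets for quantification. Report the final supernatant as cytosolic only if it passes the existing criteria and lacks a soluble Golgi luminal marker, such as Cab45, that is readily detected in the pellet. Contamination is an unproven risk, but I am confident the draft could miss it.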